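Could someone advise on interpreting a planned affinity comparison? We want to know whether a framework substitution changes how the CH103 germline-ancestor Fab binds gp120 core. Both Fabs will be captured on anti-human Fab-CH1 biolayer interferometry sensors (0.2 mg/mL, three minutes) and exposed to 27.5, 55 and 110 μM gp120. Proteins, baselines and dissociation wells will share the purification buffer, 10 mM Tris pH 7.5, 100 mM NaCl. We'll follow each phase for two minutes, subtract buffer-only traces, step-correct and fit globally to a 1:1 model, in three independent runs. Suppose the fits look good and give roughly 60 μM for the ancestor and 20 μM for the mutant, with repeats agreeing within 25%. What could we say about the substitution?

I'm thinking about how this method usually runs with dilute analyte, whereas 110 μM gp120 core is several milligrams per millilitre. Buffer-only subtraction won't remove a refractive index shift from that protein. However, interferometry mainly senses the thickness of the layer on the tip and is fairly insensitive to bulk index. With matched buffers and step correction, any residual should be small and shared by both Fabs, so it is unlikely to create a threefold difference.

I also wonder about gp120 sticking to the sensors. It would have to contribute a substantial share of the response to mislead me. The same surface and analyte serve both Fabs, so with similar loading it would tend to blur their difference. An irrelevant Fab would check the absolute values. The concentrations are informative too, giving roughly 30–65% occupancy for the ancestor and 60–85% for the mutant.

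I would say the substitution strengthens binding to this gp120 core about threefold, roughly 0.65 kcal/mol, comfortably beyond the 25% scatter. Both interactions remain weak, and I would quote the constants as approximate, especially 20 μM, which lies just below the tested range. The measurement doesn't reveal the structural reason for the gain.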